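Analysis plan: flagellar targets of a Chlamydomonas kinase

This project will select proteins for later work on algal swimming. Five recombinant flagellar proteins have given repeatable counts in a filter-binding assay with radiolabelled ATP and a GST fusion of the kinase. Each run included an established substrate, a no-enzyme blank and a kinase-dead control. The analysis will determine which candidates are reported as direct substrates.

The deciding criterion will be whether labelling survives removal of GST. Fusion preparations can have broader specificity than the kinase while retaining normal reference activity, and kinase-dead controls lose that extra activity too. How commonly this happens is unknown, so each candidate will be checked.

One batch will supply both mock-treated fusion and cleaved enzyme, freed of tag and protease and inspected on a stained gel. A His-tagged enzyme will be the third form. All forms will be assayed together on every candidate and the established substrate, with equal molarities, incubation times and counting times, within a linear range set by titration.

The primary measure will be (candidate counts − blank) / (established substrate counts − blank). Candidates with similar ratios across forms and no kinase-dead signal will be reported as direct in vitro substrates, with relative efficiencies. Selective loss after cleavage will be classified as activity dependent on the tagged preparation, within the assay's detection limit. Loss of reference activity as well will prompt a fresh purification. No outcome will be taken to establish a function in swimming.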